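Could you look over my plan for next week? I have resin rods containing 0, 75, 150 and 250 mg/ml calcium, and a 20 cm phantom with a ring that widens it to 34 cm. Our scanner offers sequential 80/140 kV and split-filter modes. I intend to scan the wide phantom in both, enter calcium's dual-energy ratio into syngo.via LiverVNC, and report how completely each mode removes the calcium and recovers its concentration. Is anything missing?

Yes, you need to switch off the iodine beam-hardening correction. It takes your entry for a head-sized iodine ratio and adjusts it for size by more than calcium needs. At 34 cm, expect sequential scans to leave bright rods and read about a fifth low. Split-filter rods may hit either end of the HU scale. Entering a ratio measured with the ring fitted makes matters worse, because size then counts twice.

Scan with and without the ring in each mode, and fit low-energy HU against high-energy HU. The four slopes are your ratios. Compare them before predicting any bias, since adding the ring can raise the sequential ratio while lowering the split-filter one. That pattern rests on limited evidence, so let your own slopes decide.

With the correction off, process each series using its own slope, with fat and resin as basis materials. Calibrate enhancement against concentration for each size and mode.

Finally, compare each rod's virtual non-contrast value with the blank rod's. If the difference climbs with concentration, your ratio is too high. If it falls, your ratio is too low.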